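Vesicles with 1–2% of the lipid PI3P are fine for the membrane-linking complex HOPS, but its relative CORVET needs about 10%, in a suitable lipid mixture. On the borrowed recipe, perfectly good CORVET looks dead. What I take from this reading is that a level sufficient for one protein can fall below another's threshold.

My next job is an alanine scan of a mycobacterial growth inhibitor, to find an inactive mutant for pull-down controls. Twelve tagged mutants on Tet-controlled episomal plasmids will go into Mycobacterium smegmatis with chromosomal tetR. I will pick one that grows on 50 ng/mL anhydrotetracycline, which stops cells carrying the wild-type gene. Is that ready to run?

I am borrowing a recipe too. Wild type is my HOPS, and a partly impaired mutant would be my CORVET, needing more than I supply. I could end up with an "inactive" control that still works.

Lipid can just be added, but more inducer, or even less TetR, may still leave expression partly repressed. I need cells with no TetR at all.

I will add an electroporation of every mutant into that host, using equal DNA amounts, beside wild type and empty vector, and check the preparations in uninduced TetR cells. Inhibitors should give around a thousandfold fewer colonies or worse, so anything repeatedly below 1% of empty vector is out. I will choose a mutant that transforms and grows normally, then resequence its promoter and insert from those colonies.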